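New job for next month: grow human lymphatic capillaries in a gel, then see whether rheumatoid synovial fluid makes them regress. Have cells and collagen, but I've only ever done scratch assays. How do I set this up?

I'd embed single lymphatic endothelial cells in collagen, let them form tubes for two to three days, then add the fluid. Include the phorbol ester PMA, which strongly promotes lumen formation.

- Use cells at passages 3 to 6. On ice, mix type I collagen with 10x M199, neutralize with NaOH, and add cells to give 2 million/mL in 2.5 mg/mL collagen.
- Pipette 28 µL per well into half-area 96-well plates and set for 30 minutes at 37°C. Fill the outer wells with PBS to limit evaporation.
- Add 100 µL M199 with insulin-transferrin-selenium, 0.1% BSA, 40 ng/mL FGF-2, 50 µg/mL fresh ascorbate and 50 ng/mL PMA. Replace half every two days.
- Once lumens are open, image the wells and add 5, 10 or 20% synovial fluid, with four wells per condition. Image again at 24 and 48 hours.
- Fix in 4% paraformaldehyde, stain with phalloidin and DAPI, and measure tube area blind. Confirm lumens by confocal, and run live/dead staining on spare, unfixed wells.

Do a practice run without patient fluid, comparing 10, 25 and 50 ng/mL PMA. Check whether tubes survive its washout, since it can alter inflammatory responses, and otherwise keep it constant across groups. If tubes are poor, add 1 to 2% serum and 100 ng/mL VEGF-C. Fibrin at 2.5 mg/mL with aprotinin is a good fallback if the collagen keeps contracting.

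With dermal cells, also pilot PMA-free medium containing insulin, 50 ng/mL FGF-2 and 40 ng/mL each of SCF, IL-3 and SDF-1α. These alone give mostly cords, so include four drugs that oppose regression from the first feed: 100 µM IBMX and 10 µM each of forskolin, SB239063 and tubacin. Add fluid at 48 hours and fix at 72. TNF still causes regression, but other responses may be masked, so test washout here too.

Spin the fluid at 2,000 g for 10 minutes and store single-use aliquots at -80°C. Hyaluronidase makes it easier to pipette, but needs an enzyme-only control. Ask the clinic for plain tubes, because EDTA disrupts cell adhesion, and for medication histories, because TNF blockers can carry over.

Aim for at least five donors, with osteoarthritis fluid as a comparator, medium alone as the baseline, and 10 ng/mL TNF as the positive control. If tubes regress, preincubating the fluid with etanercept is the natural next experiment.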